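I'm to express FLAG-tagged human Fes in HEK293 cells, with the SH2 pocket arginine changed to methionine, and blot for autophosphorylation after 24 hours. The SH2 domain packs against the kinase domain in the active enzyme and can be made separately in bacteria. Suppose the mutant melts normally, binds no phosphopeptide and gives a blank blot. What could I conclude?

I'd be asking one substitution to remove one job from a domain that has two. Jobs housed in the same structure often rest on the same parts, so both can fail while only the intended one gets blamed. Riboswitch work has a similar trap: flipping base pairs in a transcription-stopping RNA hairpin, just to prevent a rival fold, can spoil the hairpin too. It can still pair, and why it fails is unknown.

My normal melt would be as weak a reassurance as that pairing. If the activating contact suffered, I'd count the damage as dependence on ligand. This substitution does perturb interface residues in Fes with no ligand present, which could explain none, some or all of a blank blot.

So a folded pocket mutant needn't have an intact activating surface. Before interpreting it, I'll record ligand-free ¹H-¹⁵N HSQC spectra of both SH2 domains at identical pH, salt, temperature and concentration. I'll map vanished peaks, and shifts about two standard deviations above background, onto the active structure. If they reach the interface, I can say that activity needs an intact pocket, but not that it needs binding.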